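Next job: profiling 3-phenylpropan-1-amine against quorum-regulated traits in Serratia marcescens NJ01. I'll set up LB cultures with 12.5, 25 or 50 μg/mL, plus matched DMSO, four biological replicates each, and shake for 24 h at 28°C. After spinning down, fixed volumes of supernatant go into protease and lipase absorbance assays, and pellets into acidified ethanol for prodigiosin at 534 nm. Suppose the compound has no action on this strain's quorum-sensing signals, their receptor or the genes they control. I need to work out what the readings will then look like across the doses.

Suppose we find all three readings falling with dose, the DMSO controls look normal, and we wrongly announce a quorum-sensing inhibitor. Working backwards, the vulnerable step is sampling fixed volumes. Fewer cells would give less pigment and enzyme, and the vehicle control could not tell us that the compound had reduced growth.

How likely is that? With a molecular weight of about 135, our doses are roughly 0.09, 0.19 and 0.37 mM. Simple amines of this size generally need millimolar concentrations or more to disturb bacterial membranes or internal pH. This one is mostly protonated in LB, has only a short hydrophobic portion, and faces an organism with an effective outer membrane and efflux pumps. We also harvest at 24 hours, well into stationary phase, when a modest early delay should have largely disappeared. To mimic convincing inhibition, we would need a substantial loss of final biomass or a delay of hours. Neither seems likely at these doses.

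Could the chemistry mislead us instead? The amine is a base and prodigiosin's colour depends on pH, but 0.37 mM is small beside the buffering of LB's peptides, and acidified ethanol puts the pigment in the same protonated form in every sample. The compound does not absorb at 534 nm. Its carryover into the enzyme assays is diluted and buffered, with no obvious reason to inhibit either enzyme appreciably. We can set that concern aside.

So we expect essentially flat readings. Protease, lipase and prodigiosin should each stay near 100% of the DMSO control at 12.5, 25 and 50 μg/mL, with ordinary culture scatter and no consistent dose trend. Recording cell density at harvest, at about 660 nm to limit pigment interference, will document that the cultures reached comparable biomass.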